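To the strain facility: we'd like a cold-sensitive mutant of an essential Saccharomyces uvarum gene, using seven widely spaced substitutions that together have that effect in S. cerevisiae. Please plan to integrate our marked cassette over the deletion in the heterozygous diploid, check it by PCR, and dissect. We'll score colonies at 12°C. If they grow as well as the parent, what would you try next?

We would first revisit the step where your edits share a nucleus with the unedited gene. Spaced-out edits can be partly undone there, probably because the cell uses that gene in repair or recombination. S. cerevisiae does lose them, so its relative may too. Your undeleted homologue could remove a change needed for cold sensitivity, and you'd mistake a construction failure for a species difference.

Since a cassette can replace the deletion and pass PCR without delivering every mutation, we'd sequence the complete gene in haploids from several independent transformants. If all seven are there, the normal growth is real. If some are absent, we'd screen further isolates. If the losses continue, we'd move the allele and its native promoter onto a centromeric plasmid, check that your species maintains it, and resequence in deletion haploids. You would then score those beside a wild-type version of the same plasmid.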